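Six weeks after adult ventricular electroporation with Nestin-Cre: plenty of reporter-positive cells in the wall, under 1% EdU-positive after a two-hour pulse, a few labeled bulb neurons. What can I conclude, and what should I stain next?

You can conclude that recombination worked, that labeled cells persist with few in S phase, and that some targeted cells probably produced bulb neurons. You can't yet call the wall cells quiescent stem cells. My best bet is that most are ependymal, because these line the ventricle, take up plasmid readily, express Nestin and essentially don't divide.

Quiescent GFAP-positive cells, including B1 cells, are the next possibility, and you may well have a mixture. A two-hour pulse misses most slowly dividing cells, so it can't separate the two. Nor do the bulb neurons prove that you reached the usual stem cell lineage, since adult electroporation can label cells that make a few neurons while apparently missing those that form neurospheres.

Stain first for FoxJ1 and GFAP alongside the reporter, adding S100β if you have a channel. Surface cells positive for FoxJ1 and S100β are ependymal, while GFAP-positive cells lacking both are B1 candidates. Count cells with both FoxJ1 and GFAP separately, as they may be the source of your neurons. Sox2 and Nestin won't help, as ependymal and stem cells can both express them. Score confocal stacks, aiming for 100 to 200 labeled cells in each of at least three mice, because neighboring GFAP processes easily mimic double labeling.

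If you have a spare animal, a lateral wall whole mount stained for β-catenin and γ-tubulin gives the clearest answer. Ependymal cells have a large apical surface with many basal bodies, whereas B1 cells have a tiny one with a single basal body, at the center of a pinwheel.

Also stain for DCX in the subventricular zone and rostral migratory stream. Labeled neuroblasts at six weeks are good evidence that some labeled precursors are still producing neurons, and Ascl1 or EGFR with Ki67 will reveal activated cells and progenitors.

If you find a substantial B1 population, give EdU in the drinking water for one to two weeks, then chase for three to four weeks to detect slow dividers. You can also test for full-sized labeled spheres that survive passaging, though expect only small, transient clusters. If you need the sphere-forming lineage, switch to tamoxifen in GFAP-CreERT2 or GLAST-CreERT2 mice, since even a GFAP promoter plasmid mostly labels the ependymal layer. Include an early harvest to establish what you initially labeled.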